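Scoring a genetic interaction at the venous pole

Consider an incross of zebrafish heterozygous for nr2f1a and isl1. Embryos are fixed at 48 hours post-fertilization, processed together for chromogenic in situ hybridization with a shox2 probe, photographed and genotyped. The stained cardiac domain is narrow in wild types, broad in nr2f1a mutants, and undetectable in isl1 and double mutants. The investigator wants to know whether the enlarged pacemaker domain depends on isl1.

The signal being scored is endogenous shox2 RNA. Domain size misleads in this cross when it is read from fgf13a:EGFP, which also labels epicardial cells that accumulate in older double mutants. Those cells do not produce a matching shox2 domain, and the reporter contributes nothing to this stain. Ordinary domain scoring is therefore appropriate.

Score the photographs blind to genotype, using a consistent orientation and staining threshold. Confirm that embryos with blank hearts have normal staining elsewhere, as for any in situ hybridization. Outline the venous cardiac signal and record its area, entering zero where it is absent. Repeat across clutches, plot the individual embryos, and estimate the effect of losing nr2f1a in each background:

Effect with isl1 = mean nr2f1a mutant area − mean wild-type area.

Effect without isl1 = mean double mutant area − mean isl1 mutant area.

Report both effects and the fraction of embryos with any cardiac signal. An increase that disappears without isl1 supports the straightforward conclusion that expansion of the pacemaker domain requires isl1.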